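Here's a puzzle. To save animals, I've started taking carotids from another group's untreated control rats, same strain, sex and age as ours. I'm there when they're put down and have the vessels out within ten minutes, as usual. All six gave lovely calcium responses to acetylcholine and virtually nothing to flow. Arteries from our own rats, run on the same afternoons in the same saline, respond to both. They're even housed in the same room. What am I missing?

My bet is that the two groups kill their rats differently. "Untreated" describes the experiment, and usually leaves out the terminal anaesthetic. Some pentobarbital formulations can almost abolish the carotid flow response. Flow seems to make the endothelium release its own acetylcholine, so adding acetylcholine bypasses that step and still works. Even if you both use pentobarbital, compare bottles: Pentoject can do this, Euthatal appears not to, and other brands need testing. Your same-afternoon controls already make the rig and saline unlikely culprits.

Ask for everything given or done that day, including the brand, batch, dose and route, any isoflurane, sedative or heparin, and any bleeding or perfusion before your turn. Then, approvals permitting, swap methods, with some of their rats killed your way and some of yours killed their way. With such a clear difference, about three of each should tell you, ideally with the imaging done blind. If the failure follows the method, you have your answer.

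For a first look that costs no extra animals, take both carotids from your next rat. If they use an injectable, incubate one artery in the diluted product for ten minutes with the pH corrected, and keep the other in saline. Wash and load both, then test flow before acetylcholine. Selective loss of the flow response would be good evidence, although a negative result wouldn't exclude an effect in the living animal.

If the killing is identical, down to the product, consider what happens during those ten minutes. Exsanguination, flushing or pulling out the heart and lungs can collapse or stretch the carotids, or let air in, so ask to take yours first. After that, check whether their controls get a vehicle or different chow, or come from another supplier.

The sharing is probably salvageable if they can change to CO2 or a product you've shown preserves the flow response, though their controls must still match their treated animals. Otherwise, use your own rats for flow and offer them your spare tissue. Don't count on longer washing, as the suppression persists through dissection, loading and rinsing.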